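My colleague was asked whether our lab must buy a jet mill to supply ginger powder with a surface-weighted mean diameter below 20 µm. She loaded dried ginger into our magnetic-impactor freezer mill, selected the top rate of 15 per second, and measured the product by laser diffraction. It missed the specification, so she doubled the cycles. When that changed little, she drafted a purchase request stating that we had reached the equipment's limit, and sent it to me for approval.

The request is premature, since she has found the limit at only one rate. This type of mill can grind best in the middle of its range, sometimes halving the diameter obtained at the top. When added cycles achieve nothing at high speed, the next move is to slow down. The field may be switching before the impactor finishes its travel, although that explanation is untested.

I would ask her to start at 10 per second with our normal load, precooling for 5 minutes and running four 3-minute cycles with 1-minute cooling pauses. She should repeat this on fresh ginger at 8, 12 and 15. Close spacing matters because being two units off can leave particles about half again as large.

For each powder, she should calculate D[3,2] = 1/Σ(vᵢ/dᵢ) from the volume fractions vᵢ and diameters dᵢ. Grinding time should be adjusted only at the rate with the lowest value.

Ginger may behave differently, so the winner and adjacent rates need separately milled repeats. If the tuned program still misses 20 µm, she has grounds for the purchase.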